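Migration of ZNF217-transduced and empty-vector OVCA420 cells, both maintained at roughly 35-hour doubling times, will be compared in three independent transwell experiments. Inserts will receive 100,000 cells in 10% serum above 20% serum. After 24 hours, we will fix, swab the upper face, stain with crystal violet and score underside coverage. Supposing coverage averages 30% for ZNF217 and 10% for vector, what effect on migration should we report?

I'll follow the cells from seeding to score. Equal numbers enter each insert, where they settle, attach and can divide. With serum on both sides, a 35-hour doubling time allows roughly 1.6-fold growth in 24 hours. Both lines share that rate, though, so it should cancel. To explain a threefold difference, ZNF217 cells would need to double about every 11 hours in the insert, which is implausible.

Cells that stay on top are swabbed away, while those that cross either remain underneath or fall off into the well or washes. Could vector cells simply be lost more readily? They would have to lose about two thirds of their migrants even if ZNF217 cells lost none, which is unlikely for an adherent epithelial line fixed in place.

Finally, the stain becomes an area. Greater spreading could inflate coverage, but each ZNF217 cell would need three times the footprint to explain the whole result, and that would be obvious under the microscope. Neither value is near saturation.

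I would report that ZNF217 increases transwell migration of OVCA420 cells under these serum conditions, giving about threefold greater underside coverage at 24 hours, 30% against 10%.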